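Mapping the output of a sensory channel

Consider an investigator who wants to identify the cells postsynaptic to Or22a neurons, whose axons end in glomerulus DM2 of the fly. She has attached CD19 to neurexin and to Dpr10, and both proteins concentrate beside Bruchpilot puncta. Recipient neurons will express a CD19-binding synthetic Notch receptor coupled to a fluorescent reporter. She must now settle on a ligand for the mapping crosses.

The natural first move is to select the better-localized fusion. However, both can label neurons of unrelated glomeruli, probably because residual ligand signals outside synapses. A targeting domain must be judged by its behavior toward known non-partners.

Begin instead with the ligand's extracellular domain following neuronal synaptobrevin's transmembrane segment, or at syndecan's amino terminus. Express each in Or22a neurons. Supply projection neurons of many glomeruli with a membrane reporter and a receptor bearing neuroligin's intracellular domain.

Count the labeled uniglomerular cells whose dendrites lie outside DM2, scoring multiglomerular cells apart. A ligand fails if this count exceeds that of driverless controls.

Next, assess sensitivity against the known DM2 cell number, and stain for receptor before interpreting missing cells. Vary ligand copy number, retesting specificity at each dose. Compare both ligands by the fraction of hemispheres in which each partner appears.

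These recommendations rest on few glomeruli and laboratories do not all agree, so each user should run the test. Newly found connections require confirmation by electron microscopy or paired recording.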